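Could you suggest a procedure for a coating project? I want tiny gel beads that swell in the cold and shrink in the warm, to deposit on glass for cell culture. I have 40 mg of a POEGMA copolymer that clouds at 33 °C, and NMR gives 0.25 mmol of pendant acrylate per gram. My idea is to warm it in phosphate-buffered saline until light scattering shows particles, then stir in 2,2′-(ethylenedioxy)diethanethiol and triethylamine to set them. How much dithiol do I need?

You need 0.5 × 0.040 g × 0.25 mmol/g, which is 5 µmol or 0.91 mg, but how you deliver it matters most. Reagents supplied through water may stay outside the collapsed polymer, leaving convincing beads that dissolve when chilled. Late addition is untested, and I would not trust it. Have everything mixed in tetrahydrofuran (THF) before any beads exist.

First, heat 240 mL of deionized water to 70 °C in a vented flask in the hood. Leave out the saline, which promotes much larger particles.

Next, take up your polymer in 80 mL of THF with 0.91 mL of 1 mg/mL dithiol in THF, and add catalytic triethylamine last. Immediately begin feeding this dropwise into the water under strong stirring, then continue heating for two hours.

Before coating anything, follow size and count rate from hot to 15 °C and back, since your copolymer may behave differently. The beads should expand and recover. If the counts approach background, recheck your NMR and adjust the dithiol and amine loadings.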